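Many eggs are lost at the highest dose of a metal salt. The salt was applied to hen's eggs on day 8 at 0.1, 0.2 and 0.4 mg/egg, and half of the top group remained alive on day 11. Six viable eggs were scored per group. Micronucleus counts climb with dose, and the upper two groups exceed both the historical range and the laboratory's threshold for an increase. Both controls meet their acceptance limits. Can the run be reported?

Yes, report it as positive. Embryo deaths below 1 mg/egg cast doubt on a day-8 result when micronuclei fail to increase, because toxicity may have prevented an effective dose from being tested. That combination calls for new range-finding and one application on day 9, with blood still taken on day 11. Here the counts rose with dose, so the embryos evidently survived enough salt to show its effect. Viability also meets the 40% minimum. Record the losses beside the counts and keep the standard schedule, as no retest is needed.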